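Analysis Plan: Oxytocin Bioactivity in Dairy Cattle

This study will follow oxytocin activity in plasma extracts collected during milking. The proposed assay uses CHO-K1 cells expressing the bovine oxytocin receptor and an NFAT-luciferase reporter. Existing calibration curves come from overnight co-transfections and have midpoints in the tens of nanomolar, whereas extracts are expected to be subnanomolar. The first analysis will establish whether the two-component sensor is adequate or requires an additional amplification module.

Adequacy will be judged after transposon integration of the receptor and approximately ten days of selection. Co-transfection curves, even with optimized DNA doses, will not justify redesign, because they can overestimate EC50 a hundredfold or more. Since that effect is unconfirmed for this system, the selected pool and transient cells will be assayed together from 1 pM to 10 µM, and fitted log EC50 values compared across independent runs. Amplification will proceed only if stable cells fail to give graded responses above the vehicle mean plus three standard deviations at extract concentrations.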